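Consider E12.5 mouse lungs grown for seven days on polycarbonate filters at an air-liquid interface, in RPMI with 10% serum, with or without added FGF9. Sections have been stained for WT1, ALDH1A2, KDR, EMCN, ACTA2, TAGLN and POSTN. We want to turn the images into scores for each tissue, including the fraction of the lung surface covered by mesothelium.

Calculate no mesothelial coverage unless day-seven controls show that the markers still outline that layer. The reason follows from how a stained edge arises.

A cell must be present, express the marker and be detected. Ignoring misplaced signal, we have approximately:

stained fraction = true coverage × fraction expressing × detection efficiency.

Staining measures coverage only when the last two terms are near one. Uncultured E14.5 lung, processed in the same run, checks detection. It cannot guarantee expression in culture, where WT1 and ALDH1A2 may both become unfaithful without any treatment. One measurement then leaves two unknowns, on the air-facing surface as on any other, and a second unreliable marker cannot separate them. Likewise, KDR can fail while EMCN still reveals endothelium.

Therefore, retain only markers that label the expected structures across independent controls, probably EMCN, ACTA2, TAGLN and POSTN. Enter unvalidated mesothelium as not assessable, without penalty, and confirm that blinded controls score as normal. The evidence is sparse and qualitative, so there is no correction factor to apply.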